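Reading quickly, I'd have taken equal-sized aggregates of the yeast prion protein Sup35 to mean that a mutation does nothing. Yet the tagged fragment expressed to track them can erase a real size difference, possibly by attracting the chaperones that break aggregates up.

I'd have misread brain slices too. Recording from pairs of rat hippocampal neurons with pipettes can reveal far fewer connections than imaging does, perhaps because nucleotides leaking from the tips quiet the synapses. In both cases the tool may be altering living material in every sample, and the data still look clean.

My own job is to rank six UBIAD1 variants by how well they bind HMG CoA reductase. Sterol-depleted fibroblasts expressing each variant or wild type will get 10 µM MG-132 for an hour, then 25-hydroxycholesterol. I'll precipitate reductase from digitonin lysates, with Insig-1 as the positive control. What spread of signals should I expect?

MG-132 is my tracer fragment, my leaking pipette: it reaches the wild-type reference too. The analogy gives no direction, but the slim evidence for reductase says that bound UBIAD1 falls while the bait is preserved and bound Insig-1 rises. So I should expect handsome controls and weakened UBIAD1 bands, and I might call a modest binder a nonbinder.

I'll leave the inhibitor out and harvest after 45 minutes of 1 µg/ml sterol, using more cells if reductase is scarce. I'll rank by background-subtracted UBIAD1 over precipitated reductase. Any variant scored negative only under MG-132 gets repeated with and without it, side by side.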